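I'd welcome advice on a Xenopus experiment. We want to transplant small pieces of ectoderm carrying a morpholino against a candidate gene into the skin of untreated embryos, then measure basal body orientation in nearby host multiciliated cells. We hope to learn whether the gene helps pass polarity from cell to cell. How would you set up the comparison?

Include transplants lacking only the knockdown, and record graft shape from uncompressed actin side views before measuring orientation. In Wnt3-depleted Clytia jellyfish embryos with a local Wnt3 source, protruding grafts reorient host cells without any candidate knockdown. That does not establish the same effect in Xenopus, but mechanical forces orient polarity in frog skin too, so pooling all your transplants could mislead you.

Check whether host orientation differs around raised and flush controls, and report protrusion frequency by treatment. Judge your gene by comparing flush knockdown transplants with flush controls.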